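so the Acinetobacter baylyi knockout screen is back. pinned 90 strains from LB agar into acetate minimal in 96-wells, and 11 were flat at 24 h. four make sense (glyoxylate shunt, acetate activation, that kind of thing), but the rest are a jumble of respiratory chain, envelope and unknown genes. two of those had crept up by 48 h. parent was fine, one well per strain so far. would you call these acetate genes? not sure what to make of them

I'd call the seven candidates for now. The respiratory hits are plausible, since acetate yields energy only through respiration, but they may grow poorly on anything. Envelope mutants may just pin badly, any of the seven could struggle with the jump from LB agar to minimal liquid, and the two late risers suggest slow growth or a small inoculum.

Restreak all 11 and the parent, pregrow in succinate minimal, wash, and inoculate at OD600 0.02 into acetate minimal, succinate minimal and LB. Use three colonies each and follow curves for 72 hours. If any won't pregrow, try a passage on succinate minimal agar alongside the parent, which may help by separating the change of nutrients from the move to liquid. Any that still fail probably have a broader defect.

Those that grow normally on succinate but fail again on acetate are your acetate candidates. Try them on succinate plus acetate to separate acetate sensitivity from inability to use it, then confirm by remaking or complementing the knockout.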